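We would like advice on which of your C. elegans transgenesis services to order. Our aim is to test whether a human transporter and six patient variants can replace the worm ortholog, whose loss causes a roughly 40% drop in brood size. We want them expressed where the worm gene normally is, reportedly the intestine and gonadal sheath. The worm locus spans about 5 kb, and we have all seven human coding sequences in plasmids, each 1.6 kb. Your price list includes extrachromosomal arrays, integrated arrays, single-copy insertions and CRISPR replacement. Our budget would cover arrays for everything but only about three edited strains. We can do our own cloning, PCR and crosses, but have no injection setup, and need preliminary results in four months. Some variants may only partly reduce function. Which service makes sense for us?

Order extrachromosomal arrays for all seven constructs, which fits your budget and deadline. Clone each coding sequence with the worm promoter, a synthetic intron, SL2::GFP and the same 3' UTR. Request three lines each, cross them into your mutant and compare broods with nontransgenic siblings. Send wild-type human first, ideally alongside a genomic worm gene control, since the variants are only informative if it rescues.

If intestine or sheath lacks GFP, native intronic enhancers may be missing. Try having the worm introns co-injected as PCR products (2 to 6 ng/µl each) with a linear construct. If GFP appears, do this for all seven.

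Arrays can reveal severe defects, but variable copy number and overexpression can hide partial ones within a 40% window, so rescue does not prove a variant harmless.

Confirm the interesting variants later by CRISPR replacement, retaining any required introns. If measuring partial function matters more now than covering all six, order three replacements instead: wild-type human and two priority variants.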